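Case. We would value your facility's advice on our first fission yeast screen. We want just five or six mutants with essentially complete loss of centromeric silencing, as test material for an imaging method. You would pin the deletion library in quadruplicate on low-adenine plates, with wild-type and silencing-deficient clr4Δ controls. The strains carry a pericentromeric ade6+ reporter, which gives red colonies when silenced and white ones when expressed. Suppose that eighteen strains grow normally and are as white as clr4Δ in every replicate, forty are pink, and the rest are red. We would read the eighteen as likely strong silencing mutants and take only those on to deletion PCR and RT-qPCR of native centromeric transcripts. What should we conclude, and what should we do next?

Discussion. A white score means that little red pigment accumulated. Getting from silencing to colour requires the reporter to be off, the adenine pathway to supply the intermediate that backs up, and the cell to turn that intermediate into pigment in the vacuole. A deletion could therefore give white colonies with its centromeres still silent.

A block earlier in adenine synthesis would do this, although such strains should struggle on low adenine, and yours grow normally. Defects in glutathione handling or vacuolar transport, which I know can reduce the pigment, are harder to exclude by growth. A stray functional copy of ade6 or a rearranged reporter could also look white in all four replicates. Some of your eighteen may well be of these kinds. However, none of them should raise native centromeric transcripts, so your planned RT-qPCR will remove them, while the deletion PCR will catch mislabelled strains.

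Colour may also saturate, so that a partly derepressed strain makes enough Ade6 to look as white as clr4Δ. Again, the transcript measurement resolves this, because it places each candidate on a quantitative scale between your wild-type and clr4Δ controls.

The opposite error is leaving a strong mutant among the pink strains, or missing one that grows poorly. That would matter if you wanted a complete catalogue, but you need only five or six examples. The real question is whether the eighteen are likely to contain that many. From what is known of fission yeast, the Clr4 complex and the RNA interference machinery offer more than a dozen nonessential genes whose loss strongly disrupts centromeric silencing. Eighteen white strains is a plausible yield, and you could lose two thirds of them and still have enough. Adding the forty pink strains would more than triple the work, mostly for partial phenotypes that you do not want.

We are fairly confident that your reading is right and that the eighteen are a good set of likely strong silencing mutants. Take only those through deletion PCR and RT-qPCR as planned, and keep the five or six whose transcript levels best match clr4Δ.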